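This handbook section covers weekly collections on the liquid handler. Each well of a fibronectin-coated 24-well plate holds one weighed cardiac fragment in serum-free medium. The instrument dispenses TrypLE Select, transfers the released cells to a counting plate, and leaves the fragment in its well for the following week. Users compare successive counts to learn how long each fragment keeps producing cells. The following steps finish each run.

1. Rinse slowly, to remove enzyme without shifting the fragments.
2. Cover each well's floor and tissue with 10 µg/mL fibronectin in saline for 30 minutes on every run. TrypLE probably strips the original coat, and serum-free feeding may not restore adhesion, so productive fragments can appear exhausted.
3. Replace the solution with complete medium so that growth resumes.
4. Inspect low-count wells, since clumps on bare plastic suggest failed attachment.
5. When first setting up, include wells without recoating, because evidence for the effect is slight and it may depend on the equipment.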